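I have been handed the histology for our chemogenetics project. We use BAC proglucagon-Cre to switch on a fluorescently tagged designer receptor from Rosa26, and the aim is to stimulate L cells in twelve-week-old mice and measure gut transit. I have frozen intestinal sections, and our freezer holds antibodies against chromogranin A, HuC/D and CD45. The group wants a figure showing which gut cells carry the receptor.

Any cell with a history of Cre could carry it. With this driver, that includes hormone-negative mesenchyme that appears in villus cores after birth, and none of my antibodies would identify it. I will order GLP-1, vimentin and α-smooth muscle actin antibodies, then count tagged cells in adult lamina propria as carefully as in epithelium, judging position, shape and hormone together. These cells can apparently drive a tumour-suppressor knockout phenotype. Whether stimulating them alters transit is unknown, so if they are tagged I will request an epithelium-restricted control.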